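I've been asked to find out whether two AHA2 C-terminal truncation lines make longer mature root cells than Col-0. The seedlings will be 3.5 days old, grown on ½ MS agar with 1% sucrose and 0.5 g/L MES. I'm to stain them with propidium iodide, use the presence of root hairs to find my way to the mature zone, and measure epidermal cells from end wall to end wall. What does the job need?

These lines on this recipe make me pause, because they acidify the agar enough to leave their hairs shorter than wild type, and that order reverses on 10 mM MES. If hair length were my readout, I'd need both media and seedlings of matching age.

But I'm only using hairs as a landmark, and a short hair marks differentiated tissue as well as a long one. My readout is the length of the cell body, and the expected increase in mature cell length does show up on ordinary plates.

So my effort belongs in consistent sampling. I'll work well above the first hairs, checking that cell length has levelled off along the file. I'll keep hair cells and non-hair cells separate, since their lengths differ anyway. I'll code the images so that I measure blind, take several cells per root, and compare genotypes using one mean per seedling for each cell type, allowing for plate.

I don't need a second medium. I'll pour the usual plates and sow.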